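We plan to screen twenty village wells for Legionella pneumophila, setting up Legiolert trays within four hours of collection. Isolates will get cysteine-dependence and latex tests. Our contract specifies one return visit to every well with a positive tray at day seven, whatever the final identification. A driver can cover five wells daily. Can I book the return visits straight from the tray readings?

Deterioration in transit is the usual concern, but four hours is a short hold. More interesting is your use of pass-or-fail traits, which can exclude real but atypical members of a group. Some L. pneumophila grow sparsely without cysteine, even on subculture, and also fail latex. That is why typical colonies with this pattern stay presumptive until mip qPCR or MALDI-MS settles them.

To cost a well its visit, however, those tests would have to control who gets on the list. Your contract makes the tray reading decisive, so a misidentified isolate can't remove a single stop.

Go ahead and book on day seven. Divide the number of positive sites by five and round up, which means four driver-days at most.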